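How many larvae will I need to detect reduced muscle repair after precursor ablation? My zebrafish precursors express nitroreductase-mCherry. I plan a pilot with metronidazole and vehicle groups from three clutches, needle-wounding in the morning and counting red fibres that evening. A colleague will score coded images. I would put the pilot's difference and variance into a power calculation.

Scorer bias would be the usual concern, but your coded images take care of it.

Look instead at the assumption that a marker stays with its original cell. When neighbours can acquire it, they get misclassified. Natural killer cells, for example, pick up a surface marker from activated T cells and are mistaken for them. Your injured fibres probably collect mCherry from dying precursors. That would inflate the treated group's count, shrinking or even reversing the difference, and extra larvae would only measure the wrong quantity more precisely.

Fibres that redden within hours of wounding in ablated fish need never have fused with a precursor, so redesign the pilot first. Image the same wounded and unwounded myotomes before injury, that evening and daily for three days. Exclude previously labelled fibres and early ones that fade, recording how many you remove. For each larva, count fibres gaining lasting label from about one to two days, as timed in vehicle controls. Calculate your sample size from the difference and variance of those counts.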